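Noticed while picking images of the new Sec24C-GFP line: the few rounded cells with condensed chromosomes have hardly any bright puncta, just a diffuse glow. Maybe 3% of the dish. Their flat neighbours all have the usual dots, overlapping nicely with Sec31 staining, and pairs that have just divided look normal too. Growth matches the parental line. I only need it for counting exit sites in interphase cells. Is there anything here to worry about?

No, this all sounds normal. The rounded cells with condensed chromosomes are in mitosis, when ER export largely shuts down and COPII proteins, including Sec24C, disperse into the cytosol. Exit sites reassemble as cells finish dividing, which is why your daughter pairs look fine. About 3% is an ordinary mitotic fraction, and the Sec31 overlap and normal growth are both reassuring.

Go ahead and count. Exclude mitotic cells by a rule set in advance, such as rounding with condensed DNA, and skip pairs that are still spreading. Keep imaging and detection settings fixed, and record cell area too, since bigger cells tend to have more sites.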